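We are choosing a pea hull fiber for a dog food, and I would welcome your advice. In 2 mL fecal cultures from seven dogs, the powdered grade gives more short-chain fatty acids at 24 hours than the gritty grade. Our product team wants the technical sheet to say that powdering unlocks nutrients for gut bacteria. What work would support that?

Your comparison cannot support it alone, because particles may stimulate fermentation without being eaten. Expect a small lift, greatest with fine particles, that can survive 24 hours in 5% glucose.

For each dog, run washed glass beads matching both grades at several loads up to 500 mg, plus bead-free tubes. Feed them all equal glucose, or low production will mask any response. If fine beads beat coarse ones at surface areas resembling your fiber's, soften the claim. Not every lab finds this, so confirm it with your dogs' communities.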